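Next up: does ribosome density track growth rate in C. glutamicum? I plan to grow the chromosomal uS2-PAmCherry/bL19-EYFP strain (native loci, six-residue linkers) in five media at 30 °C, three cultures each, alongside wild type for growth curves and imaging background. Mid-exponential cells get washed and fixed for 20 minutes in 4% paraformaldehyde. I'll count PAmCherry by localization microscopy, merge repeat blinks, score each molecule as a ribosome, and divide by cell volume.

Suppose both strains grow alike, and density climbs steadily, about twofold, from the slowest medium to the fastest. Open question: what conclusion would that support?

Since you are counting uS2 as a stand-in for ribosomes, I would first ask how much could be outside them. Free ribosomal proteins are usually a small share of the total, roughly a few percent. Assembly takes minutes, against doubling times of roughly 80 minutes to several hours, so unfinished particles should add only a modest amount. To create a twofold rise from constant ribosome density, about half the uS2 in your fastest medium would have to be unincorporated, with almost none in the slowest. That is unlikely with native expression and normal growth. Substantial under-incorporation is also unlikely, because uS2 is essential and the fusion is its only source.

Next, fluorophore maturation competes with growth. Taking a rough maturation half-time of 30 minutes, about 93% of the tag would be mature at a growth rate of 0.1 per hour and about 74% at 0.5 per hour. That would hide some of the increase, making a measured twofold rise perhaps 2.5-fold in reality. Missed overlaps or excessive blink merging in crowded cells would act in the same direction. A constant photoactivation efficiency would lower all your counts without changing their ratio.

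Finally, your cells could respond to the wash, but a few minutes is too short to build or degrade anything like half their ribosomes. Any volume change from fixation would have to differ enormously between media to explain the trend, and you have already accounted for ordinary size differences by dividing by volume.

You could conclude that ribosome density increases with growth rate in C. glutamicum, by roughly twofold and possibly a little more, across these media at 30 °C. Treat the absolute densities as estimates, and remember that they include idle as well as translating ribosomes. Your bL19-EYFP intensity per volume offers a convenient cross-check from the other subunit.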